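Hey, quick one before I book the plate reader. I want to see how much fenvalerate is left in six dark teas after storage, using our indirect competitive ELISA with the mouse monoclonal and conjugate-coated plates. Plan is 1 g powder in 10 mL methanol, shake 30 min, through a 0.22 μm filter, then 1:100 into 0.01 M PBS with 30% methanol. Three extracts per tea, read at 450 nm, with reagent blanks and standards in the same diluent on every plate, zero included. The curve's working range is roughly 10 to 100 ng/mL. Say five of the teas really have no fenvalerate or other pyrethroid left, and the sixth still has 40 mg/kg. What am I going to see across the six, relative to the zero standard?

At 40 mg/kg, your extract holds 4 µg/mL, which becomes 40 ng/mL after dilution, assuming good recovery. That's comfortably inside the curve. Tea polyphenols and pigments can disturb antibody binding, but you're down to the equivalent of 1 mg of tea per mL, only a fraction of which dissolves, and it's washed away before colour development. Any remaining effect should be small beside a mid-curve dose, and your standards match the solvent.

Free fenvalerate keeps antibody off the coated conjugate, so more pesticide means less colour. The five clean teas should read about the same as the zero standard, and the sixth clearly lower, at very roughly half its absorbance.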